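Pulsed-field gels are meant to reveal how many large plasmids a bacterium carries. Circular ones stay in the loading well until an enzyme cuts them open. Once cut, however, a circle may stop just where a linear plasmid already lies. No new band appears, and the circle goes uncounted.

Sizing columns, used to estimate how many subunits a protein has, can deceive too. Compactness or a tendency to fall apart delays a protein's exit, so an assembly of six can pass for the four that everyone expected. The physics differs, but both methods let distinct things give the same reading.

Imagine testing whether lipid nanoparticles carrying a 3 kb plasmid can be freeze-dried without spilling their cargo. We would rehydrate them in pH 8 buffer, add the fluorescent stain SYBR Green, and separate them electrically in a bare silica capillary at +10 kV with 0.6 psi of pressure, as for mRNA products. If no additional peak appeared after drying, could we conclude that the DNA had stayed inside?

That conclusion depends on escaped material having a place of its own in the trace. If its place is already occupied, it can appear in the sample without adding a peak. Spilled plasmid is like the opened circle, and the stained particles supply the band that was already there. Under these settings the two really do travel together, so a damaging process could be approved as harmless.

Success with free mRNA doesn't carry over to plasmid. To see free DNA, give the capillary a neutral coating, which suppresses the bulk liquid flow driven by the voltage, and reverse the polarity to about −10 kV, keeping 0.6 psi. Free DNA then reaches the detector well ahead of the particles. Compare dried and undried samples that way, and deliberately add a little plasmid to a third, to establish how small a spill you could detect.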